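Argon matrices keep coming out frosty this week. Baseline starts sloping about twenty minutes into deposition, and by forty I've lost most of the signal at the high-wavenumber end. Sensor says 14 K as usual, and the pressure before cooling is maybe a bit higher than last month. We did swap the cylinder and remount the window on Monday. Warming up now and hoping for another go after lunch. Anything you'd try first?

My first bet is poor thermal contact after the remount, since the window can be much warmer than the sensor. In order, I'd try these:

1. Once it is at room temperature, reseat the window with fresh indium, tightening evenly. Check that the holder is tight on the cold finger and the radiation shield isn't touching it.
2. Check for a leak, given the higher pressure. Clean the disturbed O-rings, then helium test them and the cylinder connection, or do a pressure rise test.
3. Evacuate and purge the regulator and line at least three times to remove air and moisture. Confirm the argon grade and your usual flow, since faster deposition also makes frost.

Look at this week's spectra while it warms. Extra water near 3700 and 1600 wavenumbers or carbon dioxide near 2340 suggests contamination, while normal levels point to contact or flow.

After cooling, wait fifteen minutes with the gas off. Ice growing near 3250 means a chamber leak or outgassing. Then deposit argon alone, where new water implicates the line or cylinder. If it still frosts, halve the rate and try a known good cylinder. If the base pressure hasn't recovered after lunch, pump overnight.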